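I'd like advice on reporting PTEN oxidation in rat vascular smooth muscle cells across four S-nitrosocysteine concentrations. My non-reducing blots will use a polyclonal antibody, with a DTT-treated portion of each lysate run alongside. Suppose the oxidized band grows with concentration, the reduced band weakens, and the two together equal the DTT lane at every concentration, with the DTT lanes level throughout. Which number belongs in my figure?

Most people would start with oxidized/(oxidized + reduced), and here that is right. The ratio underestimates oxidation when the oxidized form is poorly detected, as happens with at least one PTEN monoclonal in rat aortic smooth muscle cells given S-nitrosocysteine. The sign of that problem is a summed signal that falls short of the DTT lane. Your sums match at every concentration, so the two bands account for the protein. Subtract background from unsaturated bands, calculate the ratio for each lane without reductant, and plot it against concentration.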